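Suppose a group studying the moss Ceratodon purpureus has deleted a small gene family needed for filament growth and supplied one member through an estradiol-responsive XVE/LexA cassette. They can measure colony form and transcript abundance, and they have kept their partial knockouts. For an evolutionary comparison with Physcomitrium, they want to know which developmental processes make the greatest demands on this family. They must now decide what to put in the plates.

The design follows from how a dose becomes a phenotype.

Dose d produces activity A(d), and a process appears once A exceeds its requirement. Provided A rises with d, threshold doses have the same order as requirements. No proportionality is needed.

Two thresholds can be ordered only if a tested dose falls between them. A twofold interval covers about 0.3 of a decade, so an arbitrarily placed tenfold series usually misses it. In Physcomitrium, all the transitions can also lie below 1 nM, where a series starting at 1 nM separates none. Hence begin with 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM β-estradiol. This window comes from one construct in another species, so check it in Ceratodon and recentre by doublings.

Next, A saturates at a dose that depends on the line, sometimes near 1 µM. Hence add 5 nM and 1 µM before inferring a ceiling or a failure. If the higher dose adds transcript or rescue, fill in from 1 nM to 1 µM.

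The phenotype must also reflect the assigned dose. Preculture with inducer if needed to obtain protoplasts, regenerate for two days, and transfer. Require null growth on solvent and unaffected wild type. Measure shape, subapical length and caulonemata at five days, then gametophores at four weeks on ammonium-free medium at the same doses, ideally in liquid too. Adjust these timings against wild-type Ceratodon.

Measured RNA is signal plus error, and near the detection limit the error can swamp differences that cells respond to. Hence locate thresholds by phenotype and report their rank.

Finally, one gene is replacing several, so:

Fraction restored = transgene transcript abundance / summed wild-type abundance of all members.

Saturation can leave this below one or push it harmfully high. Calculate it before interpreting poor growth, and check the inferred order against the partial knockouts.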